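**Heating fixed brain sections brings out astrocytic GFP that routine staining shows only weakly**

When mapping a GFP reporter across brain cell types, it is natural to skip antigen retrieval and take bright neurons as proof that the stain works. In adult CMV-EGFP (pSico) mouse brain fixed with 4% paraformaldehyde and 15% saturated picric acid solution, that gives a misleading picture. Routine rabbit anti-EGFP staining of 50 µm sections is strong in many neurons but weak in astrocytes, even with prolonged Triton X-100 permeabilization. Heating the sections before adding antibody makes astrocytic staining much stronger and consistent in prefrontal areas, cortex and hippocampus, including CA1 and dentate gyrus.

Heat may expose masked EGFP epitopes, but this isn't proven, and it could instead improve antibody penetration. Astrocytes may still express less EGFP than neurons, so don't read the gain as evidence of equal expression.

**Procedure**

1. Block free-floating sections in 0.1 M phosphate buffer with 0.4% Triton X-100 and 10% heat-inactivated horse serum for 12 hours at 4°C.
2. Heat the sections in 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes. Do this by default when scoring astrocytes.
3. Incubate with rabbit anti-EGFP and either anti-GFAP or anti-NeuN from another host, each at 1:1,000 in the blocking buffer, for 12 hours at 4°C.
4. Wash, apply fluorescent secondaries at 1:1,000 overnight at 4°C, wash again and mount.

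Heat and co-stain transgene-negative sections alongside the reporter tissue, and image both with identical settings. Count astrocytes as positive only above that control, which shows any heat-induced background or crossover from the GFAP stain.

**Where this applies**

The gain holds for forebrain astrocytes with this reporter, fixative and antibody (Synaptic Systems). It isn't established for neurons, other glia or cerebellar astrocytes, or with other fixatives, antibodies, promoters or species. In similar aldehyde-fixed tissue, start with the same heating step, and don't assume that unheated staining detects every expressing cell type.

Routine staining remains reasonable when you only need to see the brightly labeled neurons. It also works for primary astrocytes cultured from these mice and fixed in 4% paraformaldehyde, where EGFP is visible enough to follow its loss after Cre recombination. Keep unheated sections if you need native fluorescence or heat-sensitive markers.

When neurons are bright and astrocytes are faint in fixed sections, stain with heat retrieval before calling the astrocytes negative or the reporter mainly neuronal.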